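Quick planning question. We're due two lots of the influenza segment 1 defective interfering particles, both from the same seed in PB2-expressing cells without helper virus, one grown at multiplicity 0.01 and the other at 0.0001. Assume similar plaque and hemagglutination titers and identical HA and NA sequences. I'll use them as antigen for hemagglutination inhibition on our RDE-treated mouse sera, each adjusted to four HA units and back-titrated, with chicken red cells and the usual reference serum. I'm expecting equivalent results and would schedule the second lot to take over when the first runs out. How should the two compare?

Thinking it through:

Multiplicity usually matters with influenza because it changes how many defective genomes accumulate, so the two lots could differ in RNA content or interfering activity despite similar titers. Would hemagglutination inhibition notice? It measures antibody blocking the attachment of particles to red cells and requires no replication. A particle with an extra internal deletion should behave like its neighbour, and both of your multiplicities are low anyway.

Could four HA units conceal different amounts of antigen? Free HA or fragments can absorb antibody while agglutinating poorly, which would lower apparent serum titers, and aggregation or particle shape can also shift the relationship. But the same seed and cells, with similar plaque and hemagglutination titers, give little reason to expect a large difference of that kind.

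A change in receptor avidity could mimic an antigenic change, as could agglutination through neuraminidase, which antibodies to HA would fail to block. Identical HA and NA sequences remove the usual causes of both, and the shared cell line should keep glycosylation similar. Nonspecific serum inhibitors are handled by the RDE treatment and would face the same surface proteins in either lot. Variation between batches of chicken cells is real, but it is unrelated to multiplicity, and your back-titration and reference serum already monitor it.

None of these gives me a reason to expect a systematic difference. The lots should very likely yield equivalent titers, generally within the assay's normal single twofold dilution. Schedule the second to take over when the first runs out, using your usual reference serum and back-titration at the changeover.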